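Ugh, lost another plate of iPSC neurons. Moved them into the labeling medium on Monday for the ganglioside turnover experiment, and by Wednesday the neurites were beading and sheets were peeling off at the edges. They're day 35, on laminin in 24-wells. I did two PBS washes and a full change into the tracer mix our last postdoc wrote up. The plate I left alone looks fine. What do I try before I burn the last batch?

My best bet is the handling. Day 35 neurons on laminin form a loosely anchored network, and two PBS washes plus a full change can start it peeling, especially if the PBS lacks calcium and magnesium. Skip the washes, never uncover the cells, and add warm, CO2-equilibrated medium slowly down the wall.

The beading also makes me suspicious of the recipe, so compare it with your maintenance medium for these problems:

1. It may lack support. Match the basal medium, B27 and growth factors, and retain half the conditioned medium. If glucose was dropped to boost labeling, restore it, since galactose is a poor substitute fuel.
2. It may be excitotoxic. Leave out added glutamate and serum, and use fresh GlutaMAX. Even a full change into fresh Neurobasal can injure mature neurons.
3. The tracer stock may be harming them. Keep osmolality within about 20 mOsm/kg of their current medium and any DMSO or ethanol at or below 0.1%.

Before committing the last batch, use two or three wells of the healthy plate for each of these conditions:

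1. Give a normal half feed as your control.
2. Do both washes and a full change into maintenance medium.
3. Do a gentle half change into the postdoc's mix.
4. Do a half change into maintenance medium containing twice the final tracer concentration.

Photograph the same fields daily for three days. Damage in condition 2 implicates the washes or full change, in 3 alone the recipe, and in both 3 and 4 the tracer stock. A half change can mask a missing nutrient, so a healthy condition 3 doesn't fully clear the recipe.

If condition 4 looks good, extract those wells to confirm labeling and adopt it, adding 1 to 2 µg/mL laminin at feeds. If even half changes lift cells, spike concentrated tracer into the existing medium. For a chase, use repeated half changes and measure the tracer left behind.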